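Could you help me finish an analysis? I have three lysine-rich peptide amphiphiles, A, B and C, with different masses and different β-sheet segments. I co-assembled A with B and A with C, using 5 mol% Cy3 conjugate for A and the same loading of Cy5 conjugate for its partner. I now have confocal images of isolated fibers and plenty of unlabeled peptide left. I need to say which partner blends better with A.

The usual first move is to compare mean cross-correlations, trusting the shared labeling scheme to cancel dye effects. Yet reversing the dyes can shift both the mean and the distribution, even at your loading.

1. Make Cy5-A, Cy3-B and Cy3-C, and image all four co-assemblies separately. If reversal reorders the partners or rivals the gap between them, imaging cannot decide. Averaging assignments is no reliable cure.

2. Premix unlabeled peptides in hexafluoroisopropanol, dry, and dissolve in dilute acid. Add base slowly until circular dichroism near 220 nm plateaus, since leftover micelles distort both remaining tests.

3. Vary A's mole fraction x at constant total concentration. A difference between θmix and xθA + (1 − x)θpartner beyond replicate error suggests mixing.

4. Dilute equimolar and pure fibers 100-fold into D2O, confirming that they survive. Track each monomer's fully deuterated fraction by mass spectrometry over minutes to days. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a the fast fraction. Converging kinetics indicate mixing.

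Report a qualitative order where steps 3 and 4 agree.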